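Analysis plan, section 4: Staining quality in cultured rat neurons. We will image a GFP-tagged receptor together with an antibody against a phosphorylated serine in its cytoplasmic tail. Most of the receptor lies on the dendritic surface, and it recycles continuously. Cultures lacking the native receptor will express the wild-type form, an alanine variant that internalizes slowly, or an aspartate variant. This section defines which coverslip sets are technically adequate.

Adequacy will be judged on wild-type neurons with recycling blocked, scoring surface and endosomes separately. Phosphorylated receptor may be a passing internal population that shows only when trapped, so unstained surfaces in resting neurons will not disqualify a set. Once pilots confirm the pattern, we will require increased antibody signal on GFP-positive endosomes, with no similar increase in blocked alanine or receptor-free cultures. The aspartate variant will serve as a detection control if blots show specific recognition. Because phosphatases cannot remove its epitope, it may label dendritic surfaces where wild type shows nothing.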